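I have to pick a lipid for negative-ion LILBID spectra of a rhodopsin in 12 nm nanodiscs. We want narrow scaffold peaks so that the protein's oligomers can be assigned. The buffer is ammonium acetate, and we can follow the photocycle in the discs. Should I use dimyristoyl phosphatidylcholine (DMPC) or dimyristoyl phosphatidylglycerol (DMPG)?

It would be easy to reject the candidate with more ways of bonding. Yet possible bonds say little about retention when the main contact is made elsewhere. This scaffold chiefly touches tails, probably the reason that headgroup bonding adds little. Picking DMPC as the less sticky lipid would actually leave me with broader scaffold peaks.

I couldn't have deduced that direction, as the tails match. It's simply how this system behaves. Dioleoyl PC, PG and phosphatidylserine tie, with no gain from charge or hydrogen bonding. PC remains near twenty lipids with all chains tested, but DMPG falls to about half that. Smaller scaffolds lower it further.

I'll try DMPG. Since those counts apply to empty discs, I'll check that the rhodopsin spectrum really sharpens. I'll also confirm a normal photocycle, because the headgroup could alter function or oligomeric state.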